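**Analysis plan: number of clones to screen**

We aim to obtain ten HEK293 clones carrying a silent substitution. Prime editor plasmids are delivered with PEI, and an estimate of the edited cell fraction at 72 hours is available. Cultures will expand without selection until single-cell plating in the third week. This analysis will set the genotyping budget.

The budget will use the stabilized fraction f, measured by sampling every three days. Screening 10/f clones yields ten on average, so we will add a margin. The 72-hour value would probably leave us short, because even neutrally edited cells subsequently lose ground, apparently through delivery toxicity. As that cause is unconfirmed, we will assess fitness in 1:1 mixtures of isolated, recovered edited and unedited cells. If screening becomes unaffordable, we will adopt gentler transfection or a selectable integrated editor, using CAG instead of CMV and verifying expression before replacing any guide.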